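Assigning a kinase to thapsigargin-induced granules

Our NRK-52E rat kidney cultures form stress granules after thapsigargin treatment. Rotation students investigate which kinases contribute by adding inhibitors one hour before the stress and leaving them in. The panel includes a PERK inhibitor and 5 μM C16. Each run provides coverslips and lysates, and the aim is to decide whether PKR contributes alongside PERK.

Most people first count granules and credit any loss to the inhibited kinase. However, this C16 exposure can prevent most assembly while eIF2α remains fully phosphorylated, even under a stress that uses another kinase.

1. Measure HuR distribution for each drug, alone and with thapsigargin. A mean nuclear to mean cytoplasmic intensity ratio below vehicle signals relocation. This matters most, because C16, like actinomycin D, displaces HuR and TIA-1 into the cytoplasm as it suppresses granules.
2. Quantify endogenous YB-1 as total granule area × (mean granule intensity − surrounding cytoplasmic intensity). Its background is steadier than that of TIA-1.
3. Probe lysates for phospho-eIF2α. Granule loss with preserved phosphorylation points to a downstream or parallel block.
4. Titrate dose and pretreatment time, plotting granule signal against the HuR ratio. Lower C16 doses cannot be assumed to spare HuR.
5. Confirm any assignment by knockdown. HuR movement is a warning sign drawn from one cell line, and it neither proves the mechanism nor excludes a role for PKR.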